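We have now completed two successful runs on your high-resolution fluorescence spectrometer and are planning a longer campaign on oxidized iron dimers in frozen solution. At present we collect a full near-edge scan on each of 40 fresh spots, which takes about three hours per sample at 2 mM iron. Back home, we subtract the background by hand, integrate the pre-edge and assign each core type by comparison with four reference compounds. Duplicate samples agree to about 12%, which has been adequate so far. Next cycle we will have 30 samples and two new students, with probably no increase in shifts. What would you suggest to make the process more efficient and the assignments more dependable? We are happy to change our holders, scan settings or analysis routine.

Your biggest saving should come from scanning less. Spend most of the time on 7108 to 7120 eV, with sparse edge and post-edge points for baseline and normalization. Measure the safe dose for each sample type, then stop adding spots once precision is sufficient. Try for an hour per sample, checking first by thinning your existing data. A multi-sample holder with scripted moves will cut changeovers.

Replace hand subtraction with one shared fitting script, run at the beamline, and have both students practice on old duplicates.

For assignments, four references is thin. Expand to eight or ten covering your likely cores, and compare centroid and shape as well as area. Repeat one reference each shift, and settle close calls with EXAFS or Mössbauer. For diiron(IV), check intense pre-edges too, since distortion increases 3d-4p mixing and may make a closed bis-μ-oxo core as intense as an open, terminal-oxo one. An iron-iron distance above roughly 3.2 Å together with similar isomer shifts favors an open core.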